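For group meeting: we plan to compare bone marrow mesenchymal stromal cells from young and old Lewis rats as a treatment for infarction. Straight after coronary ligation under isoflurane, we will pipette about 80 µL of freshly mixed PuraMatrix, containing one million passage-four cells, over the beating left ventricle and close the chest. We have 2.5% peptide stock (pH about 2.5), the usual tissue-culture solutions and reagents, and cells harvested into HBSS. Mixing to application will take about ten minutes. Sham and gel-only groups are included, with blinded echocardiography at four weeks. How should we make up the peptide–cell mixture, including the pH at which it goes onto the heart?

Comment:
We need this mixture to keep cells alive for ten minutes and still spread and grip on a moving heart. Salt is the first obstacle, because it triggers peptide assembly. How quickly it does so is something we could not predict, but the little experimental work available indicates that an equal volume of HBSS starts only gradual gelation, leaving it pipettable for at least twenty minutes. Our cells can stay in their HBSS.

That leaves a pH of about 4–5, so should we add base? Doing so would also drive assembly, and a gel that forms before it reaches the heart may not make a cohesive coat. Here too we depend on measured results, which are limited. Stromal cells generally tolerate that acidity for an hour at 0.8–1.0% peptide, whereas neutralising with NaOH tends to cause clumping and more cell death. Breaking up the clumps by sonication rescues viability, but risks losing the coat from the beating heart within an hour, however well it sticks on the bench.

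We will leave the peptide unneutralised and apply it at pH 4–5. Each dose will be 26 µL of sonicated stock, brought to 40 µL in about 10% sucrose and gently mixed with one million cells in 40 µL HBSS, for 0.8% final peptide. One preliminary dead-cell stain of young and old cells against saline will show whether unequal acid tolerance could pass for unequal potency.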